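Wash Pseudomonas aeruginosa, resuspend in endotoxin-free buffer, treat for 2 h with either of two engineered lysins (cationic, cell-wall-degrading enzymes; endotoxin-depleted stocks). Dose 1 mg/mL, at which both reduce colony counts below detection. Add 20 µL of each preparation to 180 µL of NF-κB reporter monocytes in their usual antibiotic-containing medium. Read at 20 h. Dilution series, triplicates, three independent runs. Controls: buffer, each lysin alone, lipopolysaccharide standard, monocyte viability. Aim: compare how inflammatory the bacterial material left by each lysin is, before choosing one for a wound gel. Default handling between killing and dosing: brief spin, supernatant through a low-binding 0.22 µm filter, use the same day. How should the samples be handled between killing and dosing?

We want to compare everything inflammatory that each lysin leaves behind, so let's think about where that material is after two hours. No colonies means the cells can't grow, but it doesn't mean they have dissolved. One lysin might break them into small fragments while the other leaves nearly whole corpses. And these are cationic proteins at 1 mg/mL, mixed with negatively charged lipopolysaccharide, membranes and DNA, so even released material could clump or stick back onto the debris.

Then we spin, and the corpses and clumps go into the pellet. The filter removes more, since low binding doesn't help something larger than the pores. The monocytes receive only what was small and free. A lysin that leaves plenty of inflammatory material in particles could look the cleaner one, although a wound would be exposed to those particles too. That could reverse the ranking, and none of the listed controls would reveal it.

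Do we need the filter to keep live bacteria out? Counts are already below detection, only 20 µL goes into each well, and the medium contains antibiotics. Pseudomonas may resist the usual ones, so I'd lean mainly on the counts. Rare or reversibly injured survivors remain possible over 20 hours, but we can check for them without discarding part of the sample.

What about the lysin that comes along? It reaches 100 µg/mL in the top wells, and the lysin-only and viability controls cover direct stimulation and toxicity. It might also mask lipopolysaccharide, but it would be present in the gel as well, so that belongs in this comparison. Particles will settle, though, which could make the dilutions uneven.

So I'd skip both the spin and the filter, and dose the whole treated suspension the same day, matched by starting bacterial number. Resuspend it just before each dilution and transfer, and plate a little from the top-dose wells at 20 hours to confirm that nothing grew back.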